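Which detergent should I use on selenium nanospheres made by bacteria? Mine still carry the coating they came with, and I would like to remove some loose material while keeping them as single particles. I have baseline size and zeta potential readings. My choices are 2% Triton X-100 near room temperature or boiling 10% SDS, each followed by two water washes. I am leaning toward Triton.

Try both on small portions first, because a detergent's mild reputation does not predict what it does to these particles. Triton usually leaves more of the lipid-rich coating behind but can clump the particles more. Boiling SDS strips most protein, sometimes without a significant size change and sometimes with progressive growth. Nobody knows why, and both outcomes can occur with the same strain.

Divide each of three independent batches into an untreated control, a Triton portion (27°C, 20 minutes), and SDS portions boiled for 0, 10 and 30 minutes. Keep purification and washing identical, then answer two questions in triplicate.

First, what came off? Pellet the particles and assay their lipid, protein and carbohydrate apart from the supernatant. Normalize to dry mass and calculate each loss as 1 − treated/untreated.

Second, did they clump? Record diameter, polydispersity and zeta potential in water, and inspect several electron micrographs, since broad distributions make light scattering unreliable.

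Labs disagree about these effects, so confirm the ranking on your material before choosing.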